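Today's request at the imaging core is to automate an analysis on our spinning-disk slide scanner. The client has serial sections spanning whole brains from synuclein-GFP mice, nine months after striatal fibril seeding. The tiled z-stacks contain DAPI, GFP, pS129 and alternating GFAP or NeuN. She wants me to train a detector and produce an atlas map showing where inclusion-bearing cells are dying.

A rushed map would show too little death if I trained on GFP/pS129 overlap. The detector would learn to ignore the uncommon pS129-negative inclusions, which frequently accompany pyknotic nuclei.

I will therefore train only on GFP intensity and shape, with unseeded transgenic sections as negative examples. Nuclear condensation and pS129 get attached after detection. Each region's value will be its pyknotic detected cells over all its detected cells, per mouse. I'll map neurons and astrocytes separately too, or regions full of persistent astrocytic inclusions will look deceptively spared.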